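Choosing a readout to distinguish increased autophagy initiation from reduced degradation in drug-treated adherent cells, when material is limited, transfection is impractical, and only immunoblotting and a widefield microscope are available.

Use an LC3B immunoblot with and without bafilomycin A1. Blocking the lysosome lets you estimate how much LC3-II is being made and degraded, which a single steady-state measurement cannot do.

Run four conditions: vehicle, drug, bafilomycin, and drug plus bafilomycin. Add bafilomycin at 100 nM for the last 2 hours of treatment, checking once that 200 nM gives no further accumulation. One well of a 24-well plate per condition is usually enough if you lyse directly in 40 to 50 µL of SDS sample buffer. Load about 10 µg on a 15% gel, transfer to 0.2 µm PVDF, and normalize LC3-II to a loading control rather than LC3-I. Aim for three independent experiments.

- Increased initiation is likely if drug plus bafilomycin gives more LC3-II than bafilomycin alone, and the gap between samples with and without bafilomycin widens.
- Reduced degradation is likely if the drug raises LC3-II on its own, but the combination is no higher than bafilomycin alone.
- Both may be happening if the combination exceeds bafilomycin alone but the gap narrows, although a long partial block can also produce this.

Cut the membrane to probe p62 from the same lanes. A fall supports increased turnover, while a rise is less informative because stress also induces its transcription. If you can spare a well, 250 nM Torin 1 for 2 hours is a useful positive control.

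The best complement is immunofluorescence for endogenous WIPI2, which marks forming autophagosomes and can be counted on a widefield microscope with a 60x oil objective. More puncta alongside greater LC3 flux make a good case for initiation. If cells are too scarce to blot, stain LC3 under the same four conditions in an imaging-grade 96-well plate and count at least 50 cells each.

Include an early time point, around 2 to 4 hours, because lysosomal inhibitors can trigger compensatory initiation later and blur the distinction.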